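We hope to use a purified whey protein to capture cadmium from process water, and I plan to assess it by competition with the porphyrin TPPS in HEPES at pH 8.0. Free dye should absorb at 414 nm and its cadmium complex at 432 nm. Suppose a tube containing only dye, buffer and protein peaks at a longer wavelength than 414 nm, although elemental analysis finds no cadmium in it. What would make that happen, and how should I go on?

The usual approach is to score binding by the gain at 414 nm, but that assumes released dye still absorbs there. In the tube you describe it doesn't, so you could reject a protein that really captures cadmium.

Protein samples can shift the maximum of this reagent, although the evidence is sparse and the extent hasn't been pinned down. Binding of TPPS to the protein is the probable reason. Another proposal is that proteins stabilise Cd–TPPS. That wouldn't account for a tube without cadmium, but your tube doesn't exclude it in the full assay.

SDS is the first thing to try. The reagent below responds to Pacific oyster viscera extract and that oyster's protein disulfide isomerase, but a whey protein may differ in both interference and detergent tolerance.

1. Make four cadmium-free tubes of 2 µM TPPS in buffer. Add nothing to the first, your highest protein load to the second, 0.1% SDS to the third, and both to the fourth. This SDS level can counter the shift more effectively than lower ones.

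2. Record each from 400 to 450 nm. Compare peak heights as well as positions to see whether SDS undoes the protein's effect.

3. Prepare the full reagent to give 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0 in the cuvette.

4. Establish that its blank peaks at 432 nm and that a known binder, such as EDTA, frees the dye.

5. If those checks pass, scan your protein at 0.05 mg/mL in this reagent. Look for extra absorbance at 414 nm relative to water and 0.1 mg/mL lysozyme.

Even a well-controlled negative could mean that SDS has unfolded the protein and ruined its metal site. If the peak is restored and the controls work, retain the SDS, but confirm your answer without dye or detergent before designing the treatment process. If the peak stays altered or either control fails, measure binding by isothermal titration calorimetry or ultrafiltration with ICP-MS instead.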